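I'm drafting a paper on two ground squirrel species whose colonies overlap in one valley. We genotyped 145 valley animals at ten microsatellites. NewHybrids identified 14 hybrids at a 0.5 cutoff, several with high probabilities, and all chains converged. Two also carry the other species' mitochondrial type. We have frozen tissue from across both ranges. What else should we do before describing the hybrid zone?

Hold off on describing a zone, because all 14 squirrels could be pure. Recurrent mutation produces matching allele sizes, and at your marker count and cutoff, something like 10% of pure animals can be called hybrids. Neither convergence nor high probabilities rule this out, and the mitochondria could reflect ancient exchange.

Your first priority is calibration, since the evidence behind that percentage is slim. Choose pure references of each species near the valley and far away. Generate simulated parentals, F1s, F2s and backcrosses, and run them with unchanged settings. If a fraction f of parentals come back as hybrids, error alone predicts 145 × f calls. Ask whether 14 lies convincingly above that.

Then test stability by dropping the references, analyzing subsets, and running Structure with two clusters. Calls that come and go are unreliable. Those found only by NewHybrids stay open, as Structure misses some real hybrids.

Finally, send the candidates and references for genotyping at thousands of SNPs. Intermediate ancestry would justify your paper's claim. No admixture, despite overlapping colonies, would support strong reproductive isolation.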